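Binding counts usable sites, which may be far fewer than the molecules present. Two things I read today show this.

Mosquito guts full of malaria parasites can look empty when stained with one particular antibody after paraformaldehyde fixation. The fixative probably alters the shape it recognises, and uninfected controls give no warning.

Likewise, nanoparticles capture little protein when their ligands sit on tethers no longer than the surrounding polymer coat. Neighbouring chains probably bury them. In both cases the target is there, yet binding fails.

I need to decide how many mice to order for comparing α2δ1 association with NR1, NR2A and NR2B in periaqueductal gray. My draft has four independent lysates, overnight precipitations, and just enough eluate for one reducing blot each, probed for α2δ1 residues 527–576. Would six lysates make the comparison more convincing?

Every replicate would depend on the same site being readable in every bound pool. Residues 527–576 are my tethered ligand, and sugars might be the surrounding coat, though that is unproven. Six lysates could simply repeat a false negative six times.

This antibody can see α2δ1 in input and NR2A precipitates yet miss it with NR1 and NR2B, making a shared association look specific. Before adding replicates, I'll budget enough tissue for three blots per eluate: α2 N terminus, δ1 and the internal site, each with input and IgG controls. I'll score a partner positive when the first two reproducibly exceed IgG, whatever the third shows.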